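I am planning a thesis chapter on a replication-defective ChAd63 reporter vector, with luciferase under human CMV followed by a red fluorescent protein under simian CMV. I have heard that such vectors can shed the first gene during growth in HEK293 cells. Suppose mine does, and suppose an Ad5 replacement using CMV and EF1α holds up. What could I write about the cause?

Most people would start by showing the two digests together and writing that the CMV promoters recombined and EF1α cured the problem. I would be claiming too much on both counts.

I can say plainly that this kind of vector can lose almost all of its upstream gene within three passages. Promoter recombination is the probable explanation, even at about 61% identity. However, a burdensome gene or large insert could slow growth and allow deletions of any origin to take over. My replacement would also change the backbone, so its success would belong to the whole design.

To say more, I need to do the following.

1. I'll establish the loss by digesting DNA from purified virus at the working passage beside its parental plasmid, with enzymes that release luciferase. A weakened fragment and new bands would justify the word "rearranged". Matching lanes would exclude only major loss.

2. I'll quantify it by digital PCR, dividing luciferase/backbone in the virus by luciferase/backbone in the plasmid to get the retained fraction.

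3. I'll sequence across the deletion. A promoter that starts as human CMV and ends as simian CMV would confirm promoter recombination. Breakpoints elsewhere would mean that changing promoters might not help.

4. I'll build both promoter pairs with the same genes, backbone, polyadenylation signals and cloning route, grow them side by side, and compare retention at matched passages. That will tell me whether promoter choice deserves the credit.

For practical advice, the chapter can recommend separate vectors at a titrated ratio, or trying CMV with EF1α when a research vector must carry both genes. My draft will say "probably through recombination between the promoters", and I'll remove "probably" only if I find the hybrid junction.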